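An experiment can be partly treated before you treat it, because the material brings its own supply. Take human UDP-glucose dehydrogenase made in bacteria. It comes through purification clutching a bacterial metabolite that mimics its natural inhibitor. Your supposedly uninhibited enzyme is already inhibited, although the gel looks clean, until you strip it with alkaline borate.

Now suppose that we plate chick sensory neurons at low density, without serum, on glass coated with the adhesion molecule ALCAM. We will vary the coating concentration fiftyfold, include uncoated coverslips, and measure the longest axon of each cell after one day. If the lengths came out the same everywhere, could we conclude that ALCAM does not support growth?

Again we are trusting a reference sample to lack something merely because we never added it, and an equivalent already present would conceal our addition. The uncoated coverslip corresponds to the purified enzyme, and whatever the cells lay down corresponds to the metabolite. So we might dismiss a protein that is perfectly able to support axons. There is one difference: you can strip an enzyme once, but living cells can keep depositing, so we must stop material from sticking.

Even under these lean conditions, glass can give axons of about 150 µm, apparently on proteins the cells shed. Not every lab finds this, so look at your own uncoated controls. Then take glass with gold dots 30 to 140 nm apart, cover the gaps with polyethylene glycol, and anchor ALCAM to the dots by its membrane-proximal end. Polymer alone should remain empty, and axons should stop at the pattern's edge. Only then read growth against density.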